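Dear student,

Habitual warming or cooling can strip a preparation of an activity without visibly changing it. Some virophages, little viruses that reproduce with the help of giant ones, reportedly stop being infectious if frozen as free particles. The reason is unknown, and the stored tube offers no warning.

Heat can be just as deceptive. Digests of lactoferrin, a milk protein, can lose much of their antibacterial strength when heated to stop the digesting enzyme. One familiar peptide is heat-stable, but other ingredients possibly unfold. Both procedures are trusted because they are customary. Now to your plan.

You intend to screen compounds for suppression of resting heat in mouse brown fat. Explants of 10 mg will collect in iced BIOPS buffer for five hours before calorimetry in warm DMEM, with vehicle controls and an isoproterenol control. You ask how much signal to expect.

You too would be measuring whatever outlasts a temperature step. Your counterpart to infectivity or antibacterial strength is basal heat: expect about half the fresh value, even after rewarming. This loss is unexplained, and leaves less signal to suppress, so you could miss useful compounds. Meanwhile, your isoproterenol control will look excellent, because stimulated output survives.

Leave out the ice. Keep the explants at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, and load within six hours. Limited evidence shows no detectable rundown over that period. Before screening, check that held and freshly cut vehicle controls give similar heat per gram.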